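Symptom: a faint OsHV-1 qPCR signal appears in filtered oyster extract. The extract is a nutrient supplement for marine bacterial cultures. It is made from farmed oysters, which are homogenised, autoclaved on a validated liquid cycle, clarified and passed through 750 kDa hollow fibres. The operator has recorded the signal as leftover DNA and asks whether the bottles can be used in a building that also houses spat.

Action: accept that reading and use the extract. A positive filtrate is a concern when live virus enters the membrane, since 750 kDa fibres can pass a few percent of it, enough to kill injected susceptible oysters. This material was autoclaved before it reached the fibres, so there was no infectious virus to pass. Short DNA fragments can survive heating and still amplify. Confirm the cycle record as for any batch, then release the bottles. Neither a tighter membrane nor an oyster survival test is needed.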